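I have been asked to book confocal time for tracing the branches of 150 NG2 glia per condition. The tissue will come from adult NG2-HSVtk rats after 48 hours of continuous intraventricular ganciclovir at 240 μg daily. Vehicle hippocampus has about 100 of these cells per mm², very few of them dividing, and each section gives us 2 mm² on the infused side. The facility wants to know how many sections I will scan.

A quick booking would assume plenty of cells remain to trace. But dying NG2 glia apparently prompt their neighbors to divide, exposing them to the drug in turn. I should expect over 99% loss by 48 hours. That leaves fewer than 100 × 0.01 × 2 = 2 cells per section, so I would need more than 75 sections. At 24 hours, with roughly 15% left, about five might do. I will propose that earlier harvest. Since labs disagree on depletion, I will count NG2/Olig2 double-positive cells in pilot tissue before booking.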